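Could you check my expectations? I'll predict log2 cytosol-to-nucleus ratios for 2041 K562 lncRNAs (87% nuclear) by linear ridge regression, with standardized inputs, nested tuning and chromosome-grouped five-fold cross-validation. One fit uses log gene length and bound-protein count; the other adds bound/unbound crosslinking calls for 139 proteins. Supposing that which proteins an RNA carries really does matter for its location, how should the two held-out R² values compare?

Let's start with what separates the two fits. The first knows how long a gene is and how many proteins bind it, and the second also knows which ones. If some proteins favor retention and others export, the count blurs them together, while separate coefficients can recover the difference.

We do pay for estimating 139 extra coefficients. Each training set has about 1,630 RNAs, so an unpenalized fit would cost us roughly 139/1,630, or 9%, of the residual variance. Tuned ridge cuts that cost considerably. As a rough estimate, if the calls truly explain 10% of the variance left by the baseline, we might recover about half of that on held-out chromosomes. The true share would have to be down around a few percent for the gain to disappear into fold-to-fold noise.

We might also worry that proteins act in combinations, which an additive model cannot fully represent. But suppose retention needs both A and B. RNAs carrying A are still more nuclear on average, as are those carrying B, so we pick up both main effects. To erase the gain, interactions would have to cancel almost all those average effects, which is implausible across 139 correlated, mostly sparse calls. We may understate the signal, but the ordering should hold.

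Does the 87% nuclear majority hurt us? It would make classification accuracy misleading, but we are predicting a continuous ratio, and differences between mildly and strongly nuclear RNAs still count. We would be in trouble only if those differences were nearly all measurement noise.

So, under your supposition, we expect the model with protein identities to have the higher held-out R², plausibly by several hundredths to a tenth or so, with both values well below one. We should compare them on identical folds and read the gain as predictive information beyond length and count.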